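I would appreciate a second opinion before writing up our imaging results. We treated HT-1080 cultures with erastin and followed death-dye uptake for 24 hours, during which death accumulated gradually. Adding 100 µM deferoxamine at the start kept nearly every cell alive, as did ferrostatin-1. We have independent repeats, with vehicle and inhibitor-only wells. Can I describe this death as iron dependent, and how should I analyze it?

Yes, your data support that description. Deferoxamine can mislead when ferroptosis is set off abruptly, as with light-driven GPX4 degradation. Its slow entry can then leave triggered cells dying while their neighbors survive, despite hours of pretreatment, and a permeable chelator such as 100 µM 2,2′-bipyridyl is needed. You used erastin, which acts gradually, and deferoxamine protected essentially the whole culture. There is no unprotected population to explain, so proceed with the ordinary analysis.

For each well, plot the percentage of dead cells over the 24 hours and calculate the area under that curve. Average technical replicates, then compare erastin alone with each cotreatment, using independent experiments as your sample size. Show the vehicle and inhibitor-only curves so readers can judge background toxicity.

Report that death was suppressed by iron chelation and by ferrostatin-1, consistent with ferroptosis. Avoid claiming where the relevant iron resides, since you have not measured that. Chelator results vary somewhat between labs, so confirm that the protection appears in each of your repeats.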